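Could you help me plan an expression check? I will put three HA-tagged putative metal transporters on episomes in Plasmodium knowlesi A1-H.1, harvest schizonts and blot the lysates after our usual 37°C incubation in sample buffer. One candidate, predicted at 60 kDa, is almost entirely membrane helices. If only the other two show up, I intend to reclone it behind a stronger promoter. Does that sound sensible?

Put a room-temperature sample ahead of any recloning. In P. knowlesi lysates, a very hydrophobic protein can give nothing after 37°C in sample buffer and still give a band when incubated on the bench. Other multipass proteins blot readily at 37°C, so your two positives would not clear the preparation. The basis is practical experience with a single transporter, without a paired comparison, but an extra blot costs far less than a new line.

Make fresh lysate with protease inhibitors. Digest with DNase I so that the unheated sample is not viscous; 30 minutes at 37°C is fine before sample buffer goes in. Add an equal volume of 2X Laemmli buffer and leave it at room temperature, starting with 45 minutes. Blot beside untagged parasites. Look for faint bands absent from that control, including around 48 kDa, since membrane proteins can run about a fifth small.

Keep 37°C for whichever candidates blot well, and hold the promoter swap until you have run the missing one this way.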